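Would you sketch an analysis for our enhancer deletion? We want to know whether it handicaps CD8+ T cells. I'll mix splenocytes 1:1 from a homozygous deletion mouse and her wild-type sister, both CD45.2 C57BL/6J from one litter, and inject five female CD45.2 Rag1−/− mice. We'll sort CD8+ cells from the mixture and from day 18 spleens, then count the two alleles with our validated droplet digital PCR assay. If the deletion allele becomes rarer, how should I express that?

The standard analysis compares the harvest ratio with the input ratio, and its weakness is that it credits every difference between donors to the mutation. That matters when CD45.1 and CD45.2 C57BL/6J splenocytes compete in CD45.2 Rag1−/− hosts. There, the CD45.1 CD8+ cells lead severalfold in the spleen by day 18 even when both donors are wild type.

Your donors, though, are CD45.2 littermates, told apart by the deletion itself. They share a strain background, and neither differs from the host at CD45. Whatever drives the imbalance between the two marked strains, you have no CD45.1 donor to bring it in.

So use the standard analysis:

1. Divide deletion copies by wild-type copies in the sorted input CD8+ cells.
2. Calculate the same ratio for each recipient's sorted cells.
3. Take log2(harvest ratio/input ratio), so that zero means no change and −1 means a twofold disadvantage.
4. Report the mean and confidence interval across recipients.

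Go ahead with your five hosts, and read a consistent fall as a competitive disadvantage of the deletion cells.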